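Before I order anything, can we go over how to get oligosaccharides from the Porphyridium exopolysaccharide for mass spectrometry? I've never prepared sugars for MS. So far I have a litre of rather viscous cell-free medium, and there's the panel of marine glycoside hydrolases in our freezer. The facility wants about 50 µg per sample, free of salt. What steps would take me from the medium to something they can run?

I would purify the polymer, fragment it with mild acid and desalt on graphitised carbon. Screen the freezer panel alongside, but don't depend on it, because Porphyridium polysaccharide resists most known hydrolases.

- Start with 250 mL, dilute until it flows easily and centrifuge at 10,000 g for 30 minutes. Diafilter on a 100 kDa membrane or dialyse thoroughly against water, then freeze-dry. Expect tens of milligrams, and check the sugar content with phenol-sulfuric acid.
- Dissolve it overnight at 2 to 5 mg/mL. Brief probe sonication helps with viscosity.
- Heat 10 mg in 0.1 M trifluoroacetic acid at 80 °C, taking portions at 0.5, 1, 2 and 4 hours. Cool and neutralise with ammonia. Acid also removes some sulfate, so use the shortest effective time.
- For the screen, incubate 1 mg portions overnight at 25 °C with about 1 µM enzyme in 50 mM ammonium acetate near pH 7. Include enzyme-only and polymer-only controls, and add NaCl if the enzymes need it.
- Look for a ladder by carbohydrate PAGE with Alcian blue and silver staining, or by TLC for small fragments. Scale up the best condition, and remove protein and remaining polymer with a prerinsed 10 kDa spin filter.
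- Condition a carbon cartridge with 80% acetonitrile containing 0.1% trifluoroacetic acid, then water. Load the filtrate, wash with water and elute with 25% acetonitrile, followed by 50% with 0.1% trifluoroacetic acid for charged fragments. Neutralise the acidic fraction with ammonia and freeze-dry repeatedly.

Allow several milligrams of polymer per final sample, because losses are large, and keep every fraction until you have measured its sugar. If highly sulfated fragments stick to the carbon, use Bio-Gel P-2 in volatile ammonium bicarbonate instead.

The main things to order are cartridges, spin filters, dialysis tubing and MS-grade solvents. Ask the facility for negative-mode electrospray, and send one trial sample with a process blank before preparing the rest.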